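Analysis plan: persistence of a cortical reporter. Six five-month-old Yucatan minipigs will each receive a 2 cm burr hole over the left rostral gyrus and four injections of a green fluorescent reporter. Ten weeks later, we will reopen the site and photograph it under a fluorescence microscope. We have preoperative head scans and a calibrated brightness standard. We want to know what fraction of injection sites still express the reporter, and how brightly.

A site can be scored only if its cortex is exposed. At this age, the skull thickens and remodels while the brain tilts relative to it, so lateral cortex can lie under bone by ten weeks. Evenly spread injections would confuse burial with loss of expression.

1. We will place all four sites in the medial half of the opening, spaced front to back, clear of the sagittal sinus and its veins, with room for the objective. For a fixed target, we will position the hole so that the target lies medially.

2. Before injecting, we will tilt the table 30–45 degrees head-up, lower end-tidal CO2 to 33–35 mmHg, and slide a transparent silicone disk 5–10 mm under the dural edges to prevent adhesions. We will glue it to the dura and inject through it.

3. We will map the sites against cortical vessels, record their distances from the rim, fit a separate polypropylene ring to limit ingrowth, and close the skin.

4. At reopening, we will match the vessels and image the most medial sites first. If the whole field is opaque, we will look for a membrane beneath the disk, remove it, and replace the disk.

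5. For any missing site, we will follow its vessels to the rim, extend the hole laterally, resecure the disk, and check fluorescence.

6. We will classify sites as fluorescent, exposed but dark, or inaccessible. The expressing fraction will be fluorescent sites divided by all exposed sites, with inaccessible sites reported separately. Brightness will be normalized to the standard and summarized by animal.

Medial placement rests on qualitative observations, with no established margin in millimeters, and central sites may or may not stay visible. We will therefore remeasure rim distances before removing any bone and use the changes to guide later surgeries.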